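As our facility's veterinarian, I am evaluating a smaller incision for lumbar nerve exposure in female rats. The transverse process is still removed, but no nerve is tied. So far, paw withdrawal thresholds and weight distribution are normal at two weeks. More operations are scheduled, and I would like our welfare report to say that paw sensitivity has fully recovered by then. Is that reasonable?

Not yet, because rats with normal thresholds can still overreact to stronger forces. Findings are mixed and may not extend to females or gentler surgery, so check yours. Before surgery and on day 14, score responses from 0 (none) to 4 (licking or biting) using filaments up to about 100 g. Calculate the change in area under max(mean score − 1.2, 0), between each paw's preoperative threshold and the strongest filament. Test naive females identically. Report recovery only if the confidence interval for operated-side minus naive change excludes a meaningful excess.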